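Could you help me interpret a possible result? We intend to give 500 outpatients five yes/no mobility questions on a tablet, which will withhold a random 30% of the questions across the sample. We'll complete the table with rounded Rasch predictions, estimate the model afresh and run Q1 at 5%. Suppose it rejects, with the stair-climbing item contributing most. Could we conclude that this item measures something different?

Frailer patients avoiding hard questions would be the usual worry, but your gaps are allotted at random by the tablet.

Look instead at the entries that will be calculated from other entries and then counted as evidence. Real outcomes sometimes go against the odds, whereas rounded predictions never do, and a fit test can detect that excess of order. Patients with a 60% chance of managing stairs will all be filled in as managing them, and those at 40% as failing. Counts within score groups will stray from Rasch expectations, so a sound item could look as though it didn't belong.

You couldn't draw that conclusion, then. With 30% of answers replaced by their likeliest values, Q1 rejects a true model roughly four times in five, despite random gaps and fresh estimation. Fit only the observed answers by marginal maximum likelihood or, if you need imputations, draw them from the Rasch probabilities for patients who answered at least three items. Either should bring false rejection much nearer 5%. Before dropping the stairs item, simulate from the fitted model, delete 30% of answers and repeat the whole revised analysis, to see how often misfit as large as yours arises when every item is sound.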